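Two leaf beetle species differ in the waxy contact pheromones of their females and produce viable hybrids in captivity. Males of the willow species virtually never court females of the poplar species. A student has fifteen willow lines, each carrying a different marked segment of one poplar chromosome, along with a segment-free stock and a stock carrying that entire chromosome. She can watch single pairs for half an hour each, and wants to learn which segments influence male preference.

**1. Which females should she offer, and why?**

She should probably offer F1 hybrid females and willow females. Rejection of pure poplar females may depend on several redundant cues, so a segment could change preference and still produce no courtship. Those cues may be weaker in hybrids.

To find out, she pilots poplar, F1 and willow females with segment-free males and a few lines. She needs a target that carries the poplar cue and is courted sometimes but clearly disfavored. Males with the entire poplar chromosome should reverse the ranking, showing that it reflects the species difference. If pilot males court poplar females appreciably after all, she needs no substitute.

**2. How should she run and analyze the screen?**

She assigns half of each line's males to each target, using poplar females for a small check at most. She counts a male as courting if he does so in at least three of 30 minutes, provided the pilot shows that this suits beetles. Roughly 80 males per target per line gives about 80% power for a gap of 25 to 30 percentage points.

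For each line, she calculates D = fraction courting F1 females − fraction courting willow females. She applies Fisher's exact test to that line's counts, makes a Holm correction across the fifteen lines, and looks for positive D. The other lines are her reference. Carrying any marked segment might reduce overall courtship, making ordinary lines look altered beside the segment-free stock.

**3. What can she conclude afterward?**

A positive line is a candidate. The approach has only slender support, from flies, so she should offer that line willow females coated with poplar pheromone or solvent alone. More courtship of the pheromone-coated females would support a changed response to that cue. A negative line excludes nothing, since small effects can escape detection and recessive poplar alleles stay hidden wherever a willow copy remains.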